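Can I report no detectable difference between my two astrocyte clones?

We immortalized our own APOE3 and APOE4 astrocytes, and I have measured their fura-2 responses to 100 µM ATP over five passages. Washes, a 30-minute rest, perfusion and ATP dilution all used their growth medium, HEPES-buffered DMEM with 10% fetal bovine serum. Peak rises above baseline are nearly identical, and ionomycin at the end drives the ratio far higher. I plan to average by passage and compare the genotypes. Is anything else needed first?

Best answer: Go ahead with that analysis.

Matching peaks can mislead when the cells have been moved into serum-free saline, B27 medium or medium with lipoprotein-deficient serum. Within a few minutes, immortalized APOE3 astrocytes can then respond as strongly as APOE4 cells, concealing a difference that exists in complete serum. That behavior is known from only one pair of lines, but it makes the bath worth checking.

Your cells had 10% serum in the washes, the rest period, the perfusate and the agonist. Nothing was withdrawn while you recorded, and half an hour amply covers recovery if you loaded the dye without serum. You have no reason to repeat the work in another solution. The larger ionomycin response also shows that saturated dye was not flattening the peaks.

Subtract background at each wavelength, calculate F340/F380 and take peak minus baseline. Average within each passage, then give the genotype difference with its confidence interval. State the recording medium, and report that these clones showed no detectable difference in ATP peak amplitude under those conditions.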